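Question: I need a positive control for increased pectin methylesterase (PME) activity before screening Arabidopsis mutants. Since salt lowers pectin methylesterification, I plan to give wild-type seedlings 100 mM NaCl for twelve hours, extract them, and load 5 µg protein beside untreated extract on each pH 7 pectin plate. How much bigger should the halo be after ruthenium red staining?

Best answer: You are counting on an effect produced in one environment to travel with a protein into another. Extra enzyme travels well. Stimulation by a surrounding solute generally fades once that solute is diluted away.

Your seedlings meet the salt in their medium, but both extracts will work in identical gel. Expect practically equal halos, which could lead you to reject a perfectly good assay. The pectin change probably comes from salt activating PME that the seedlings already have.

For a control that shows stimulation, prepare untreated extract with 500 mM KCl, avoiding NaCl, and load equal volumes on your normal gel and a companion containing an extra 100 mM NaCl. The companion should give the larger halo. Put boiled extract on both to catch staining differences. If you also want salt-treated plants as a reference, use their walls, checking for increased de-esterified pectin on a 2F4 antibody dot blot after 24 hours.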